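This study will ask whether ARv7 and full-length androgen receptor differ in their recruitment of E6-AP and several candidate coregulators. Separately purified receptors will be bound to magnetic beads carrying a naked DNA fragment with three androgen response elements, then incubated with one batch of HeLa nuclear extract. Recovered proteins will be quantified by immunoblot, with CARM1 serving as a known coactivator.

Each isoform's input will be set by CARM1 recovery. A common, generous input could make ARv7 appear falsely weak, because about four times its best amount recovers less coactivator even after unbound receptor is removed. The cause is unknown. Agonist-bound full-length receptor shows no such decline up to about 2 µg.

1. Every reaction will use 2 µg DNA, 1 mg extract, a 45-minute extract incubation and identical washes. Full-length receptor will receive agonist, and free receptor will be removed before extract is added.

2. We will carry 0, 0.0625, 0.25 and 1 µg ARv7, and 0, 0.5, 2 and 8 µg full-length receptor, through the complete procedure, measuring CARM1 and retained receptor.

3. A series still improving at either end will be extended. Any decline will be confirmed with a second protein preparation.

4. We will select each isoform's peak or lowest plateau input. We expect ARv7 to need roughly one eighth the mass. That gap will not be interpreted as intrinsic to the isoforms, since preparation quality or agonist could contribute.

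5. We will perform three independent pulldowns at those inputs, each with a no-receptor control and both isoforms on one gel. Receptors will be detected through a shared epitope. A protein that binds the DNA beads independently of receptor will be the loading control.

6. For every coregulator, we will report absolute recovery and (coregulator signal − no-receptor signal) / receptor retained after the final wash. Input mass is an unsuitable denominator because much of the receptor is lost during incubation and washing.

7. The report will list both inputs and explain that selecting them this way is workable but has not been shown to improve accuracy over matched loading.

Differences that recur across the three pulldowns will be taken forward for confirmation in cells by chromatin immunoprecipitation.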